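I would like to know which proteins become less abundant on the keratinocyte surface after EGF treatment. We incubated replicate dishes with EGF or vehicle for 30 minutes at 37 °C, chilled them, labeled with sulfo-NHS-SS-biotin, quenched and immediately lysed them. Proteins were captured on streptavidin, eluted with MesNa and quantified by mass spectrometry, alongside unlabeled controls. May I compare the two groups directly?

Yes, you may. Leftover surface biotin mimics uptake when cells are labeled, warmed and then stripped, with whatever survives counted as internal. You labeled after treatment and used MesNa only for elution, so surface biotin is your intended signal and needs no masking.

Exclude proteins near the unlabeled background, normalize as usual and test EGF-to-vehicle ratios across replicates, correcting for multiple comparisons. Report decreases as reduced surface abundance, which alone does not prove endocytosis. Biotinylation results vary among labs, so check that your replicates agree and that known surface proteins are enriched.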